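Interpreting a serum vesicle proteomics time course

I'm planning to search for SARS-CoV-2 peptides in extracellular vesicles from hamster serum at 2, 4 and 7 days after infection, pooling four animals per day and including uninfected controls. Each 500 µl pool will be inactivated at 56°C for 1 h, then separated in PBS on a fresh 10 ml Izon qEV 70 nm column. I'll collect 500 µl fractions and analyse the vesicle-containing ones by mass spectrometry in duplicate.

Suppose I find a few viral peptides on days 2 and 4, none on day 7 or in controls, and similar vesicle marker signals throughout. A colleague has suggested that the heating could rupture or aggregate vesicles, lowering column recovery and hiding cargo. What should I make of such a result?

For heating to explain this time course, it would have to remove vesicles or their cargo much more from the day 7 pool than from the earlier ones. Every pool receives the same hour at 56°C, and similar marker signals show that comparable vesicle material came through the columns each time. Vesicles generally tolerate this temperature reasonably well, and proteins that unfold can still be digested and identified by mass spectrometry. Some shared loss could reduce the number of peptides you see, but it would not create viral sequences, and the early samples show that viral protein survives the procedure well enough to be detected.

The timing also makes biological sense. In hamsters, viral replication peaks in the first few days and infectious virus is largely cleared by about day 7. Confidently assigned peptides that appear early and are absent from uninfected controls fit that course well. With one pool per day and only a few peptides, the finding describes detection in each group, without giving a precise rate of decline. The column sorts by size, so it places the protein in the vesicle fractions without distinguishing vesicles from similarly sized virions.

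I would keep the inactivation step and take the result at face value: SARS-CoV-2 protein is present in the serum vesicle fractions on days 2 and 4 and has fallen below detection by day 7.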